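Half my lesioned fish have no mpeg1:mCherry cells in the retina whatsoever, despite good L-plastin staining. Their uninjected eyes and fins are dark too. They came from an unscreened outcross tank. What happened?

Those fish almost certainly didn't inherit the transgene. A parent with one copy of mpeg1:mCherry, outcrossed to a non-carrier, passes it to half its offspring, which is just what you have. Dark fins and uninjected eyes show that the absence has nothing to do with the lesion, since carriers have labelled resident cells in both, and the good L-plastin staining shows that the leukocytes are there.

The only other explanation worth considering is transgene silencing, though that more often gives patchy or dim expression than a clean half-and-half split. If you need certainty, run an mCherry PCR on fin clips or leftover tissue from a few dark fish, alongside a bright fish, a wild type and an endogenous control amplicon. No mCherry band means a non-carrier. A band suggests a silenced copy, in which case you should avoid breeding from that fish.

The experiment is still usable, and I'd proceed like this:

- Use L-plastin as the main count for all the fish, so you keep your full sample size. Report these cells as leukocytes, because the antibody also labels neutrophils and lymphocytes.
- Restrict mCherry measurements to carriers, and record the dark fish as missing data rather than zeros. Check that each experimental group still has enough carriers. Even in carriers, many apparent macrophages can lack mCherry one to three days after a destructive lesion such as ouabain, so check its overlap with L-plastin at each time point and don't use it alone as a macrophage count.
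- If you need a more specific marker across all the fish, stain spare sections with 4C4, which labels microglia and some macrophages. Anti-mCherry won't rescue a non-carrier.
- Screen the rest of the tank before lesioning any more. Anaesthetise each fish in tricaine and look at the caudal fin for scattered, branched red cells, with a known carrier for comparison. Expect to keep about half.

For future crosses, sort larvae at 3 dpf, when macrophages are easy to see over the yolk and in the tail, and raise those with bright, widespread labelling. Hang on to the dark adults you have, as they make good practice fish and negative controls for autofluorescence.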